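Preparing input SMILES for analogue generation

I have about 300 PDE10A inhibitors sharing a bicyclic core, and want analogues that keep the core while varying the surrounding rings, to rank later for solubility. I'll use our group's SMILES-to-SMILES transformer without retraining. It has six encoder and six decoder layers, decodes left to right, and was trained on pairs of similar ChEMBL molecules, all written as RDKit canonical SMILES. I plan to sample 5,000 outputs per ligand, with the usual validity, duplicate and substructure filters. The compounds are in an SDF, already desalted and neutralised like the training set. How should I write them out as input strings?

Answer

The tempting trick with a shared core is to root every string there, so that a left-to-right decoder writes the core first and varies what follows. That helps when you are giving a model a prefix to continue. Your encoder, though, reads the entire input, and the decoder starts a fresh string in the canonical style it learned. Moving the core to the front of the input would constrain nothing, while presenting an atom order the model wasn't trained on. The substructure filter already enforces core retention.

Randomised SMILES are the other candidate, since several spellings of one molecule can broaden the output. That benefit is most dependable when training included such spellings. Yours saw only canonical strings, so extra diversity could simply mean it has misread the parent. With 300 starting points and 1.5 million samples, you can afford plenty of duplicates and lost cores without resorting to that.

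Could the compounds themselves need special handling? PDE10A inhibitors are generally drug-like, nitrogen-rich heteroaromatics of the sort ChEMBL contains in abundance, and a bicycle needs only ordinary ring-closure notation. Changing a peripheral ring can reorder the canonical string, so the core may look different between analogues, but the same thing happened in the training pairs. Substructure matching works on the molecular graph and won't care.

That leaves the SDF as a source of unfamiliar tokens. Salts and charges already match the training preparation, and RDKit's default reader removes ordinary explicit hydrogens and perceives aromaticity. The file's atom numbering and Kekulé bond drawings therefore won't carry through to your input.

So write them as plain RDKit canonical SMILES, one per ligand. Read the file with Chem.SDMolSupplier, call Chem.MolToSmiles(mol) with its defaults, and pass the strings through the model's own tokeniser. I'm confident that is the right representation for this model, and you can sample and filter exactly as you intended.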